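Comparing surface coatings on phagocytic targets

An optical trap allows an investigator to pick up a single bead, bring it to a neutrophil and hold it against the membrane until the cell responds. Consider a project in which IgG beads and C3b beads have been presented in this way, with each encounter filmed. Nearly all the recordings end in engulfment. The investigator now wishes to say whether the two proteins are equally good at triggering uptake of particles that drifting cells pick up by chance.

A trap, like a micropipette, lets the operator decide how long and how firmly a bead touches a cell. Success after such delivery need not predict success after a chance collision. In suspension, neutrophils take in most of their bound IgG beads but leave many C3b beads on the surface. Imposed contact is a plausible, though unproven, reason for the disagreement. The trap is therefore best kept for studying movement and force, while efficiency is measured in a freely mixed sample.

Attach an Atto647-bearing oligonucleotide covalently to the beads, then coat them at equal opsonin densities, leaving some unopsonized as a control. Shake roughly ten beads per cell in serum-free medium at 37°C for 10–25 minutes. Titrate the coating so that uptake stays below its plateau, where differences disappear.

Chill each sample on ice and divide it. One half receives buffer, and the other receives the complementary oligonucleotide carrying BlackBerry Quencher at a final 1 µM, which darkens only exposed beads. Fix both after ten minutes on ice. Record cells and free beads in the same flow cytometry run, using separate gates.

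Let Q and U be the background-subtracted mean fluorescence of all neutrophils with and without quencher. Let r be the quenched-to-unquenched ratio of free beads, which should approach zero. Provided that engulfment does not alter dye brightness:

Internalized fraction = (Q/U − r)/(1 − r)

Rank the coatings by this quantity within each donor. The percentage of fluorescent cells is a poor substitute, because a single engulfed bead keeps a cell positive regardless of how many remain outside.

Confirm bead positions by confocal microscopy. As an independent check, allow cells 30 minutes on coverslips of matched opsonin density, and score attachment separately from spreading, counting nonresponders too. Any direct comparison with the trap requires the same bead size, temperature, antibody source and cell isolation. The resulting order applies to beads, since microbes may supply additional signals.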